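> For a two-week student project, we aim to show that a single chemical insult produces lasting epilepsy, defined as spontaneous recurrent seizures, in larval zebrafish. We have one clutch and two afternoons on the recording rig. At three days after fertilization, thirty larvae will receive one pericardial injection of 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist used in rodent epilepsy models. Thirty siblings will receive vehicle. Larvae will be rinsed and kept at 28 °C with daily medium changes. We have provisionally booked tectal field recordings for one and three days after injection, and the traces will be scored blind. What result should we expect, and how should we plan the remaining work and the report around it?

In rodents, kainate causes acute seizures, is cleared, and leaves an injury from which spontaneous seizures later emerge. By analogy, discharges in larvae three days after injection would demonstrate epilepsy. That reading requires the drug to be gone, which nothing in this design measures.

Suppose it stays. A dose of 5 mg/kg corresponds to roughly 25 micromolar if spread through the body, enough to activate kainate receptors. Kainate is charged, crosses membranes poorly and is not readily metabolized. At this age, zebrafish have a simple kidney, undeveloped gills and an immature blood-brain barrier. Injected drug could therefore reach the brain and remain for days. Water solubility does not guarantee escape through the skin, and rinsing removes only what is outside.

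Against this, the larval kidney is already filtering, and excitotoxic injury could produce real epilepsy quickly in a developing brain. Neither point establishes clearance within seventy-two hours, so continuing exposure is at least as credible. Vehicle siblings cover injection injury and blind scoring covers observer bias, but neither separates these explanations. A receptor antagonist would not settle it either, because blocking glutamate transmission can also suppress true epileptic seizures.

The likeliest result is recurrent epileptiform discharges in treated larvae, probably on both afternoons, with few or none in controls. Confidence is moderate for that prediction and low for calling the events spontaneous. A quiet first session followed by an active second would favour epileptogenesis, although maturing sensitivity to retained drug could look similar.

Both bookings should stand, with about half of each group recorded per session. After each session, the larvae should be rinsed, pooled and frozen for kainate measurement by mass spectrometry, alongside a few frozen just after injection. The second week should go to scoring and that assay, if a facility can run it. The report should be planned around seizure activity persisting three days after a single injection, with retained kainate as an explicit possible cause. Epilepsy should be proposed only if the discharges are shown to outlast the drug.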